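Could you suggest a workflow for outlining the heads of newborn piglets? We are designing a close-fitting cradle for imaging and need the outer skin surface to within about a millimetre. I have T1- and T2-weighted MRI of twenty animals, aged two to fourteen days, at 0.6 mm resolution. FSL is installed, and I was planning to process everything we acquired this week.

Begin with the T1 images alone. In human newborns, supplying T2 as well can make FSL Betsurf's scalp surface substantially worse, possibly because the skin edge is fainter on T2. That evidence is thin and does not cover piglets, so build a check into the work.

Set aside scans with cropped skin or an outline distorted by movement or swelling. For every candidate intensity cutoff, calculate w0 × w1 × (m0 − m1)², using the fractions of voxels below and above it and their respective mean intensities. Keep the highest-scoring cutoff, fill the head in all three planes and extract a boundary one voxel thick.

Next, hand-trace about three piglets at each of four ages, and have someone else repeat two. Compare those tracings with the thresholded surfaces and with Betsurf, run with and without T2. Measure nearest-boundary distances both ways and record each animal's mean, 95th percentile and maximum. Where means are close, let the largest errors decide, since one false bulge could spoil the cradle's fit. Admit T2 only if it clearly improves agreement.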